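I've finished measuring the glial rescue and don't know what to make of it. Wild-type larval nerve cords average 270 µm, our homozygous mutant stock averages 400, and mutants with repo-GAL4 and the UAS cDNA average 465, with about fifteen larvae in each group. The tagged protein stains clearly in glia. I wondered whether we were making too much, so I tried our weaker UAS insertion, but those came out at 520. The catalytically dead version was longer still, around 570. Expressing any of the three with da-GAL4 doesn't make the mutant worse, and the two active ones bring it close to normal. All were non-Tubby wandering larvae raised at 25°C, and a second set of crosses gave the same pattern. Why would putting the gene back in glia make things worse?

My best bet is that the repo-GAL4 chromosome makes the mutant worse, and your cDNA is partly rescuing it. Cords shorten as you add activity, from 570 to 520 to 465 µm, so your true baseline may be near 570. That order argues against overexpression, and the harmless dead construct with da-GAL4 argues against a dominant negative or bad UAS insertions.

The usual repo-GAL4 is a lethal insertion in repo itself, so treat it as a second mutation: reduced Repo could sensitize the glia that help condense the cord. Alternatively, GAL4 may stress mutant glia, or the chromosome may carry a modifier.

Measure mutants carrying repo-GAL4 without any UAS, alongside your rescues, UAS-only mutants and the driver in a wild-type background. Fifteen each, scored blind and normalized to body length, should do. If driver-only mutants are near 570, glial expression is removing about a third of the excess length, though it may be correcting the driver's contribution rather than the original defect. If they're near 400, expression is doing the harm, and UAS-GFP will show whether that's specific to your protein.

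If the driver is responsible, put one copy of an independent repo allele into your mutant to test dosage. Outcrossing can remove modifiers but won't restore repo, so confirm the rescue with a repo promoter GAL4 inserted elsewhere. Should rescue remain partial, try elav-GAL4 alone and with the glial driver, since the better da-GAL4 result suggests the gene is also needed in other cells or earlier. Judge each rescue against mutants carrying the same drivers.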